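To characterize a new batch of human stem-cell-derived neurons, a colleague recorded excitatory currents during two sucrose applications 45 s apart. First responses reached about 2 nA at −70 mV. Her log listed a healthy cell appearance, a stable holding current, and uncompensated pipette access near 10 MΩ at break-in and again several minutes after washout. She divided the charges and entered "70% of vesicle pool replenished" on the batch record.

Neither access reading was taken when the second response occurred. Sucrose can itself raise access resistance, and a rise that reverses after washout would escape both checks. A doubling is possible, although the evidence is slim and may not carry over to these cells. Here, an extra 10 MΩ would give a peak ratio near 0.78 even with complete replenishment. Charge would usually fall less.

She should repeat the recordings with a 5 mV hyperpolarizing step about 100 ms ahead of each application, using compensation if stable. Dividing the step by the peak capacitive current gives each resistance, and both belong on the record.

Where current I times uncompensated resistance R is appreciable against driving force V, she should recalculate each point as I/(1 − IR/V), using magnitudes, then subtract the steady state and integrate. This shows how sensitive her answer is to the error.

The entry should read "relative recovery of sucrose-evoked charge at 45 s." It supports comparisons between identically recorded batches with similar currents and resistance changes.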